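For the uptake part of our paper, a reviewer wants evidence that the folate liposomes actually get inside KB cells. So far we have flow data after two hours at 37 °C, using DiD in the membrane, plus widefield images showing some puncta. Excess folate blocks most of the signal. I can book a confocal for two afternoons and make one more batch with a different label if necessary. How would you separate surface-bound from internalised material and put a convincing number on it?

I'd get the number from flow with an acid strip. Compare two hours at 37 °C and 4 °C, each with and without cold pH 3.5 saline washes and 1 mM folate competition. After subtracting the matching competition backgrounds, stripped divided by unstripped signal at 37 °C estimates the internalised fraction. Report three independent experiments, gating on live cells.

Pilot the 4 °C control first, because multivalent liposomes can resist stripping. If much over 10% remains, make your extra batch with NBD-PE and quench surface fluorescence using fresh, cold dithionite. Pretreat and desalt cautiously if dithionite affects your cargo, and correct for protected inner leaflet dye using the 4 °C control.

Spend both confocal afternoons on live z-stacks at both incubation temperatures, adding fluorescent wheat germ agglutinin cold to outline the surface. Quantify interior DiD in 30 to 50 cells per condition.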